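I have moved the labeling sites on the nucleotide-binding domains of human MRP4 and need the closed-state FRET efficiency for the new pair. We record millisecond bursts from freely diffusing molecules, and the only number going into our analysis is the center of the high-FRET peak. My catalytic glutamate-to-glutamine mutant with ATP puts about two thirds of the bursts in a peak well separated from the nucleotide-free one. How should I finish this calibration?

Go ahead with the mutant. Such mutants cause trouble when an experiment assumes that each molecule stays shut for a long time, as when timing bleaching, because some reopen as quickly as wild type. You need only a peak center from millisecond snapshots. That requires plenty of closed molecules and a resolved peak, and you have both. Whether a molecule opens seconds after leaving the focus has no bearing on its burst.

Prepare the mutant in your experimental buffer with 5 mM Mg-ATP and saturating substrate, and collect data once the histogram has stopped changing. Record the nucleotide-free sample with the same optical settings. Remove donor-only bursts and apply your normal corrections for background, leakage, direct excitation and detection efficiency.

Fit the two populations separately, since an overall average would be pulled down by the open molecules. Report the center of the upper peak, with its uncertainty from independent preparations, as the efficiency of the ATP-bound closed state. You do not need a second trap or a dwell-time measurement.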